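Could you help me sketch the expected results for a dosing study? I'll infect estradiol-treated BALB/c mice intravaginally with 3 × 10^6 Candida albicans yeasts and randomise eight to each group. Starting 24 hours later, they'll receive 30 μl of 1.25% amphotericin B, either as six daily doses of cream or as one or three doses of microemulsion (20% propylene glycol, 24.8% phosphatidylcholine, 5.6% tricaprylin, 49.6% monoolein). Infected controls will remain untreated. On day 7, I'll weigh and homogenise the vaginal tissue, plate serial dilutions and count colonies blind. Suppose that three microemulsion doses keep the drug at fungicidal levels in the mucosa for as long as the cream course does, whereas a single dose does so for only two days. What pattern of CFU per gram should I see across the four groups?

Expect the highest CFU per gram in untreated mice, and similarly low counts, possibly near the detection limit, with six cream doses and three microemulsion doses. The single-dose group should lie above those two and may approach the controls.

Estradiol sustains the infection, so untreated mice should remain heavily colonised. The two repeated regimens provide fungicidal exposure for the same duration and should therefore kill to a similar extent. A single dose covers only about days 1 to 3, leaving four days for survivors to regrow.

Could drug carried into the homogenate suppress colonies on the plates? It would mainly affect the least diluted samples from the repeatedly dosed groups, and it is diluted further in the series and the agar. It might trim counts that are already low, but it is unlikely to alter the ranking, since those groups have also had continuous fungicidal exposure in the tissue.

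On a log scale, sketch untreated ≥ one microemulsion dose > three microemulsion doses ≈ six cream doses.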